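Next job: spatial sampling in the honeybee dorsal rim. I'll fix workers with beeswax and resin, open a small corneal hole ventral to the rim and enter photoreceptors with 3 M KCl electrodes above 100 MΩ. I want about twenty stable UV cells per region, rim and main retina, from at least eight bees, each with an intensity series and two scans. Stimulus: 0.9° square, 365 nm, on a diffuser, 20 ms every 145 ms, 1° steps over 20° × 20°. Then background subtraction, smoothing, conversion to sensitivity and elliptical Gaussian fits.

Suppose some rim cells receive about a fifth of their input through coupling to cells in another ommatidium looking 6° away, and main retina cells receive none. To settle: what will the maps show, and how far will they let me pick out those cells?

A fifth of the input against four fifths gives a secondary component about 25% as high as the main peak, assuming similar widths. That should be well above noise in a stable cell. The voltage response is compressive, so I must judge the proportion after conversion to sensitivity. With the main field centred, a 6° offset fits inside the scan, and 1° steps sample it adequately.

Separation depends on field width. At roughly 3° full width at half maximum, there will be two distinct peaks. At 5° or more, plausible in the rim, they merge into a peak with a shoulder. A single elliptical Gaussian would partly absorb that shoulder, so I should smooth lightly, inspect residuals and compare one-component and two-component fits.

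Could stray light or a double impalement give the same picture? Cells within one ommatidium share a viewing direction, so puncturing two would not add a field 6° away. The electrode would have to bridge different ommatidia steadily through both scans, which is unlikely with so fine a tip and should also happen in the main retina. Light entering the hole, or scattered by the rim's corneal pore canals, should mainly add a broad background or skirt. Neither readily explains a compact, repeatable, offset component in several bees, although shape alone cannot establish the nature of the connection.

Main retina maps will therefore show single compact fields, and uncoupled rim cells single fields, probably with wider skirts. Coupled rim cells will add a lobe or shoulder about 6° off centre, contributing roughly a quarter of the main peak's height. I can pick them out when that component recurs in both scans, confidently for narrow fields and less reliably for the broadest. Twenty cells will give only a rough estimate of how common they are.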